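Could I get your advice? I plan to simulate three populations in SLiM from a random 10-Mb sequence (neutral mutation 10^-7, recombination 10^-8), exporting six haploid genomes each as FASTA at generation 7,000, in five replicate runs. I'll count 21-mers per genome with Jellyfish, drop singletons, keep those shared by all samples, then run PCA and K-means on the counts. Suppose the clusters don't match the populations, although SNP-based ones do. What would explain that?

I would look at what each filter does to this particular sequence. Dropping singletons is meant to remove sequencing errors from reads, where real k-mers appear many times. Your FASTA files are error-free haploid genomes, so a real 21-mer almost always appears exactly once. There are about 4.4 trillion possible 21-mers and only ten million positions, giving roughly 10–25 chance repeats, depending on whether you merge reverse complements. The filter therefore discards virtually the whole genome.

Keeping only k-mers shared by all samples sounds like harmless tidying, but it removes the variation independently. A SNP replaces up to 21 k-mers with new ones, so the informative k-mers are precisely those missing from some genomes. Even with singletons retained, the shared set would have a count of one almost everywhere. With both filters, you are left with a handful of ancestral repeats, nearly all counted twice in every sample.

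Could there simply be too little divergence? Lineages separated for the whole run would differ at roughly 14,000 sites, and successful SNP clustering shows that the structure is present.

The mismatch would thus come from your filters, which leave a tiny, essentially constant matrix. PCA will return zero variance or fail on scaling, and any K-means groups will be arbitrary. Keep count-one k-mers, use canonical counting, take the union across genomes with zeros for absences, and remove the invariant k-mers. You can also drop those found in only one genome. PCA on that presence/absence matrix should closely match your SNP clusters.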